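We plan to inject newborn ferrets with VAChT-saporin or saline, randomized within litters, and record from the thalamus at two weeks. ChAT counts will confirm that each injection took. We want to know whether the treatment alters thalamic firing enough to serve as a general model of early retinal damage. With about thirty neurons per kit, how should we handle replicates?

Litter differences would ordinarily concern me, but randomizing within litters keeps them from confounding treatment. I also notice that you use a targeted toxin and count only its target. Living cells can succumb even when the antibody doesn't stain them, and this conjugate can, for unknown reasons, deplete ferret horizontal cells as severely as starburst cells. Anyone attributing a phenotype to starburst loss therefore needs a full-depth survey with a marker such as calretinin.

That error requires a claim about a particular cell type, however, and you want a general damage model. Horizontal cell death would simply be part of the treatment whose effect you are measuring.

Keep the histology as planned. Treat each kit as one replicate, either averaging its neurons or nesting them within animal, include litter as a block, and report the difference as the effect of treatment.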